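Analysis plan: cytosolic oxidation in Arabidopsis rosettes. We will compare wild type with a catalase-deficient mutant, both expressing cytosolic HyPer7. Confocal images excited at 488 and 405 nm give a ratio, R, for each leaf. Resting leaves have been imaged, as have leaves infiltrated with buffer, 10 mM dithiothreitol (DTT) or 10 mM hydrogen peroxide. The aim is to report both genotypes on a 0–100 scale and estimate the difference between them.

We will accept a genotype's DTT ratio as its minimum only if it falls below buffer at three minutes. In redox-altered plants, DTT can oxidise HyPer7, inflating the minimum and understating oxidation. Evidence for this comes from tobacco relative Nicotiana benthamiana, so we will test it here. Where DTT fails, we will use cytosol-targeted ascorbate peroxidase without DTT, verified against an enzyme-free control. Failing that, both genotypes get wild-type endpoints, labelled wild-type-referenced, provided their maxima are similar. Otherwise, we will report ratios relative to buffer-treated wild type.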